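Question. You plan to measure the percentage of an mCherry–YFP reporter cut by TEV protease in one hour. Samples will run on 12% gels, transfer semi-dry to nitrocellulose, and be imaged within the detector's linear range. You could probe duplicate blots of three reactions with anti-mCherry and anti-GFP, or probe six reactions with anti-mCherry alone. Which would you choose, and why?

Model answer. Saturation is the usual objection to quantitative blots, but imaging here is linear. More important is that the percentage compares two different molecules, a fragment and its parent. Such a comparison counts molecules only if both give equal signal per copy. Otherwise every replicate repeats the same error. Here the weak partner can be free mCherry, possibly because it transfers poorly, so six reactions could agree closely that an effective protease hardly works.

I would choose both antibodies. On limited evidence, an anti-mCherry blot can put cleavage five to nine times lower than a blot for the other half. For each antibody separately, I would divide product signal by product plus uncleaved signal. Disagreement would reveal bias, although agreement could mean that two similarly sized fragments were lost alike. I would therefore also measure FRET loss, scaled between uncleaved and fully cleaved controls, and until then treat the mCherry figure as a possible large underestimate.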